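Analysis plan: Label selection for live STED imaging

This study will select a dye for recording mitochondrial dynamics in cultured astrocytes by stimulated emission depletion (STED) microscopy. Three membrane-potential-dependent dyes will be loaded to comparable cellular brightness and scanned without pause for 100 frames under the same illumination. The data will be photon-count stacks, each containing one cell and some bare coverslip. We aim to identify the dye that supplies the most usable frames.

A dye molecule can keep emitting after it leaves a mitochondrion. Photodamage can release dye into the endoplasmic reticulum (ER), so counts from an entire cell may exaggerate useful labeling, increase early on, and misrank candidates despite background correction. Our primary outcome will therefore be signal retained within mitochondria.

Regions. We will quantify raw counts, avoiding any processing that rescales frames. Each cell will receive a fixed outline and an adjacent cell-free region. Mitochondria will be segmented on a lightly smoothed copy, with Otsu's threshold determined anew at each frame under one rule for all dyes. This follows their movement and avoids the underestimate of loss that arises when a constant cutoff excludes fading pixels.

Quality control. Masks will be examined early, midway and late. If they omit faint mitochondria or take in ER, that cell's series will end at the point of failure.

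Primary outcome. Unfiltered frames will supply mean counts for the mask (M), the cell (C), cytoplasm outside a slightly dilated mask (O) and background (B). Retention at frame n is [M(n) − B(n)]/[M(1) − B(1)], and it will always be displayed with [C(n) − B(n)]/[C(1) − B(1)]. Dyes will be compared on frames until mitochondrial retention falls to 0.8 and on last-frame retention, because differences may emerge late.

Secondary outcomes. Off-target labeling will be expressed as (O − B)/(M − B). Growth in this ratio, initial brightening, or better cellular than mitochondrial retention will prompt line profiles in astrocytes expressing an ER marker. Phototoxicity will be scored independently as frames until the full width at half maximum across mitochondria reaches 1.25 times baseline.

Limits. Neither the segmentation nor the ratio is an established standard, so we will repeat the ranking with modestly shifted thresholds. Retention reflects bleaching, dye escape and dilution by swelling together. Any claim about photochemical bleaching alone would require immobilized dye, and timings may not transfer to other cells or microscopes.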